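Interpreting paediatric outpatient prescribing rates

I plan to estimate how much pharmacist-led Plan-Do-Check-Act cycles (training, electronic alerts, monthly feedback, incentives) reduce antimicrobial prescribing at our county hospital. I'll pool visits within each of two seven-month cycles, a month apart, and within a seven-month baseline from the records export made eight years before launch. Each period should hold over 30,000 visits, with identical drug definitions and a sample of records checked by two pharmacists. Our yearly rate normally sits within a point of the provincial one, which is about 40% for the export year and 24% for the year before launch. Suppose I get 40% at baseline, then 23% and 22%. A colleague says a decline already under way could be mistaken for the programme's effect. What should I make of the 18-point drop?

Your colleague's explanation requires prescribing to have fallen substantially between the baseline and the launch, and your own figures indicate that it did. The baseline is eight years old, and the provincial rate fell from about 40% to 24% over that interval. Your hospital normally stays within a point of the province and matched it in the export year, so its rate just before launch was probably 23–25%.

Roughly 16 of the 18 points had therefore gone before the programme began. Against a starting rate of about 24%, the two cycles are only one and two points lower. Even that cannot be credited to the programme, because the province was falling by a little over two points a year on average, and a continued decline could cover the remainder. Large visit counts and checked records make each rate precise, but do nothing to separate the programme from the passage of time.

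Obtain monthly hospital rates for the two or three years immediately before launch, and provincial rates through both cycles. An interrupted time series with that comparator, allowing for season, would show whether your hospital departed from the wider trend.

**The 18-point drop is mostly, and possibly entirely, background decline, and should not be reported as the programme's effect.** These figures are compatible with no effect or a small one of perhaps a couple of points.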